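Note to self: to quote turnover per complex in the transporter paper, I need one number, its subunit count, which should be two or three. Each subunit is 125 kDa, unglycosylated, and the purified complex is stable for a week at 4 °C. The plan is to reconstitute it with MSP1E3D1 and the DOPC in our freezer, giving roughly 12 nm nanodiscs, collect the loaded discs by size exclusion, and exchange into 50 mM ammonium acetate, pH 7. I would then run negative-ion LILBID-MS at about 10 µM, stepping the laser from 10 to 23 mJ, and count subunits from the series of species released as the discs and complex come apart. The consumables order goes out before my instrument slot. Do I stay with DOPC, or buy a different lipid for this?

I need to distinguish 250 from 375 kDa, and the instrument reports only mass over charge, so the question is whether DOPC could imitate or conceal a 125 kDa step. Lipids that stay attached will broaden the peaks and shift them upward. At 786 Da each, though, even twenty add only about 16 kDa. That could spoil the count for a small subunit, but mine would need about 160 lipids to fake another copy, and raising the laser energy should strip lipid progressively while the protein masses stay fixed.

Could the scaffold mislead me? MSP1E3D1 is roughly 30 to 33 kDa depending on its tag, so both copies add only about half a subunit. An empty disc, with a typical load of around 250 lipids, could land near the dimer mass, but size exclusion should deplete those, and survivors would give a broad hump that decays into scaffold and lipid. Charge overlap is real: a doubly charged dimer sits on the singly charged monomer, and a doubly charged trimer, at 187.5, sits near a monomer carrying two scaffolds. But LILBID favours low charge states, and I will have the whole series across laser energies, including whether a singly charged species persists at 375 kDa. Changing lipid would not remove those overlaps anyway.

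Would an anionic lipid help in negative mode? It might alter the ion yield, but the protein and scaffold carry their own charge, and I have no sign that this transporter needs a particular lipid to stay assembled. Its week of stability argues against spontaneous dissociation during preparation, although it does not prove stability in discs. DOPC also stays fluid in the cold, which suits reconstitution. Two complexes sharing a disc would be a tight fit at 12 nm, and would give four or six subunits. A trimer could lose a subunit under the laser and look like a dimer, but the gentle end of my ramp is there to catch the parent.

I am fairly confident that none of this calls for a different lipid. I will stay with the DOPC in the freezer and run the experiment as planned.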